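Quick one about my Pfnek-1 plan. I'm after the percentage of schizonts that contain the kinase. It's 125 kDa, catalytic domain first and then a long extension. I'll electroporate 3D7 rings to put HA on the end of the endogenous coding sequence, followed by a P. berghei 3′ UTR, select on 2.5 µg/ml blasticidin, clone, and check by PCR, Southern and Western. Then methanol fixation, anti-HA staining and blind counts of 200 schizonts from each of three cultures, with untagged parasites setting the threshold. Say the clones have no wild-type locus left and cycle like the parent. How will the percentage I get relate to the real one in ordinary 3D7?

Consider what a tagged parasite experiences on its way to becoming a schizont. It transcribes Pfnek-1 from the usual promoter at the usual chromosomal position, but the message now ends in a P. berghei 3′ UTR. That could alter its stability or translation, and normal growth wouldn't exclude a modest change. To shift your percentage, though, it would have to switch expression on or off in a subset of schizonts, or move many across your detection threshold. The native promoter still largely sets the timing, and these UTRs generally support expression well in P. falciparum, so a change in brightness is likelier than a change in who is positive.

The protein then folds with HA at the far end of its extension, well away from the catalytic domain. If that tail were clipped off, a schizont could contain kinase yet score negative. This would need to remove most of the tag in a sizeable share of cells, and nothing here suggests such processing. A full-length band near 125 kDa in schizont extracts would be reassuring, although an HA blot cannot see untagged fragments. With no wild-type locus left, every copy at least starts out tagged, and normal cycling argues against serious disruption.

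Finally, the parasite leaves the incubator, spends a few minutes cooling and being spun, and is smeared, dried and fixed. It would have to destroy most of its kinase in that interval to turn negative, which is unlikely with prompt smearing. Methanol then precipitates the protein, and the short linear HA epitope tolerates that well.

Your percentage should therefore be a good approximation of the real one in ordinary 3D7 schizonts of the same maturity. Any error is most likely a slight undercount of weakly expressing cells, so report it as the percentage with detectable Pfnek-1-HA. I'd go ahead as planned.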